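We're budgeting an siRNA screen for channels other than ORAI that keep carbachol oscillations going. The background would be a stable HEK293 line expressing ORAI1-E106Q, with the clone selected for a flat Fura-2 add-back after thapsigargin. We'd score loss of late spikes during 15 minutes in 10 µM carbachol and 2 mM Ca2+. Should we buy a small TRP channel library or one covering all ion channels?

Hold the order until you have compared your clone with a zero-entry control in the carbachol assay. E106Q largely stops oscillations in HSG salivary cells, but in HEK293 cells it flattens the add-back and inhibits spiking only partly. Since removing all three ORAI isoforms causes rundown, you could spend the budget hunting another channel for spikes that depend on ORAI.

Image parental cells and confirmed expressers under your screening conditions, each with and without 5 µM Gd3+. Include ORAI1/2/3 triple knockouts if you can get them. Both references make spiking die away, though neither is established as the best way to verify block. Avoid 1 mM Gd3+, which preserves spiking by blocking extrusion.

Require oscillations in most untreated parental cells, an opening spike in every group, and rundown in parental cells given Gd3+. If Gd3+ suppresses the clone's late spikes, its block is partial. If the clone already fades like the reference and Gd3+ adds nothing, block is functionally complete, leaving no sustained spiking to screen. Buy a library only if you find conditions where late spikes survive the triple knockout.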